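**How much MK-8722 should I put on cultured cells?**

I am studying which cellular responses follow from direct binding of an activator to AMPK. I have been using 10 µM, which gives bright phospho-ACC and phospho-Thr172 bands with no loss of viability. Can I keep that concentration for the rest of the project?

**Best answer:** You should probably go lower. That much MK-8722 can inhibit mitochondria without killing cells, and the resulting AMP activates AMPK too. You would be crediting direct binding with effects of energy stress.

Titrate from 0.1 to 10 µM under your actual conditions, with phenformin as a stress control. Keep the lowest concentration giving strong ACC and raptor phosphorylation with near-baseline Thr172. Climbing Thr172 suggests stress without proving it, so check oxygen consumption if unsure. If you cannot titrate, use about 1 µM, bearing in mind that the window may vary between cell types.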